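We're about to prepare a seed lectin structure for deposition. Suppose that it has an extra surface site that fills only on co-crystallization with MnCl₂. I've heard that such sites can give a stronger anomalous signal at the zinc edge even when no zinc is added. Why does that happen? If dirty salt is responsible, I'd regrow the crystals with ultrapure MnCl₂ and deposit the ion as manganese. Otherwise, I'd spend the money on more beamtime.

The cause has not been established. Zinc might come from the salt or travel with the protein, but neither route has been shown. Such a site could even be mostly manganese, which also scatters at the zinc edge, and heights in σ vary with each dataset's noise. Purer salt therefore would not settle your assignment, so choose the beamtime.

Record a fluorescence spectrum near 12 keV. If manganese is the only metal, confirm it at its edge as usual. If zinc shows up, scan the edges and collect from a single crystal at about 9.60 and 9.70 keV, then 6.50 and 6.60 keV. Straddle the edge of any other metal you detect as well. Make anomalous difference maps with matching phases and resolution, and bring them to one scale, trying ordered sulfur peaks as the reference first. A rise in the site's peak across an edge places that element there.

Deposit a mixed site if the peak rises at more than one edge, and a single metal if it rises only at that metal's edge.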